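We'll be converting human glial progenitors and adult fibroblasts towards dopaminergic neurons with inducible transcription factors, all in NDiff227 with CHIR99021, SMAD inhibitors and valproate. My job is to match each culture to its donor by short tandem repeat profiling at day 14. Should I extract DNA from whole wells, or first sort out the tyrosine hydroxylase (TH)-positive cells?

Whole wells will do, although two cell types sharing a recipe did make me pause. Common conditions can leave one candidate far below its best, which distorts any judgement of performance. That will probably happen here, since glial progenitors reach roughly twelvefold higher TH efficiency in B27/Neurobasal with growth factors and doxycycline but none of those additives. Fibroblasts, by contrast, benefit from CHIR99021.

The medium can only mislead you, though, if your answer depends on how many cells convert. You are asking whose cells they are, and a progenitor carries the same repeat profile whether or not it becomes a neuron. Sorting would only cost you material.

Extract DNA from one whole well per culture, run your usual panel and compare it with the donor references. This question requires no change of medium.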